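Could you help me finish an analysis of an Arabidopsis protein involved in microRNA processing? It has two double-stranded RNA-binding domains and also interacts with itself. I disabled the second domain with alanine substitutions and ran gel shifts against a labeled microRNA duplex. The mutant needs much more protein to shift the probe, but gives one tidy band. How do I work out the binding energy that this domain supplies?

Most people would convert the Kd ratio straight into energy. However, disabling a domain can encourage multimerization, so your tidy band might contain several proteins despite binding weakly.

Run mutant beside wild type, watching for slower migration. Then size both complexes by gel filtration at three or more protein concentrations spanning binding, with RNA-only and protein-only controls. A steady mass suggests a defined complex, while a climbing mass suggests multimers. Use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] only if stoichiometries match. Otherwise, report apparent Kd values with sizes, and test isolated domains confirmed to be monomeric.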